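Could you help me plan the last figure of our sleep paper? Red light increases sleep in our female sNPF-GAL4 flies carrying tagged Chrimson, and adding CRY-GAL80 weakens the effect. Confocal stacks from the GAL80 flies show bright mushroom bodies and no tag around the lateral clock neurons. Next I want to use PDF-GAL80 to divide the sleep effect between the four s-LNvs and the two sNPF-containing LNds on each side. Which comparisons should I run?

A peptide driver can reproduce only part of its gene's expression, and sNPF-GAL4 can label mushroom bodies brightly while rarely labeling clock neurons. Even with antibody-stained 40xUAS-mCD8::GFP, expect about zero s-LNvs and LNds per hemisphere in females and under 0.5 of each in males. Your stacks might therefore look the same without GAL80. Before dividing the effect between those six cells, establish whether you reach them.

1. Image the driver without any repressor, using your tagged Chrimson. This is the comparison that matters most. Use females, and score any males separately. The expectations above rest on few animals from one line, so your own counts should decide.
2. Fix around ZT20 and stain for Timeless, PDF and the tag. Identify clock cells from the first two, then score the tag within them. Mushroom body signal confirms only that the cross and stain worked.
3. Calculate r, the positives per hemisphere for each class, and f, the fraction of countable hemispheres. Seeing k positives takes about k/(2rf) brains. If r were 0.1 and f were 0.8, eight cells would take fifty brains.
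4. If n brains contain no positives, give 1 − 0.05^(1/n) as the 95% upper limit on the fraction of brains with labeling. Report animals, hemispheres, identified cells and positives.
5. Test each repressor where there is dependable signal to remove. Pair PDF-GAL80 with PDF-GAL4, and CRY-GAL80 with a driver that reliably labels your target cells.
6. Compare whole brains with and without CRY-GAL80, looking for other neurons that lose the tag. These are candidates for the sleep effect.

Undetectable Chrimson could still be functional, so blank clock cells would not rule out a contribution. However, if labeling is rare, the GAL80 comparisons alone cannot assign the effect to them. In that case, build the figure around drivers verified in each class.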